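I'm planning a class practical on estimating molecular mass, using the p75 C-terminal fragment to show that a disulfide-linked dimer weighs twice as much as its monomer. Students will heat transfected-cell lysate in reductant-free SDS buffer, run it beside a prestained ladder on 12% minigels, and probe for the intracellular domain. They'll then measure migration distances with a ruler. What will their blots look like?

The exercise needs two discrete species from a sample that is deliberately left partly assembled. Under those conditions, larger clusters of assorted sizes may persist as well, blurring the lane at the expense of the bands.

Your fragment is prone to this sort of smearing without reductant, with aggregation the probable cause. Students may find hardly any monomer to measure, and leave believing that the fragment is nearly all dimer.

Give them buffer containing 1% β-mercaptoethanol instead, and avoid the stock 5% recipe. The lower amount clears the smear while the transmembrane Cys257 link holds, so they should find bands near 25–30 and 50 kDa. That recommendation has a narrow evidence base, so rehearse with 0%, 1% and 5% in spaced lanes. Then have every bench copy your heating and time in buffer, and print the actual concentration in the handout.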